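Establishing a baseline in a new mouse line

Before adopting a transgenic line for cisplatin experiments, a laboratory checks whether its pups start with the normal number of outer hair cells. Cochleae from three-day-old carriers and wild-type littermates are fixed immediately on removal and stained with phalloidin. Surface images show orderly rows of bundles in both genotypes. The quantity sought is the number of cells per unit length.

Bundle counts overstate cell numbers when an injury, notably cisplatin exposure in culture, destroys cell bodies but leaves their bundles behind. Such material requires a body marker such as myosin VIIa. These cochleae, however, went straight into fixative without meeting any drug, so each bundle can be taken to represent a cell.

The ordinary surface count is appropriate. With genotypes concealed, count outer hair cell bundles along equal distances at corresponding cochlear locations, divide by the distance, and compare the genotypes region by region, treating each animal as one observation.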